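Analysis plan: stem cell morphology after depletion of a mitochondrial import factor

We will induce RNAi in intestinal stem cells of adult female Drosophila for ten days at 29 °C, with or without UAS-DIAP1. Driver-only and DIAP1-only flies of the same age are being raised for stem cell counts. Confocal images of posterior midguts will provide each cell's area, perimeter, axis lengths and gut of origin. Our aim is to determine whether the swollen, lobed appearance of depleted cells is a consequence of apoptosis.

The reference for persistence will be the DIAP1-only group. Driver-only flies cannot serve this purpose, because DIAP1 may itself increase cell area, and lobing generally increases with area. As support for these effects is limited, we will measure both.

1. We will verify DIAP1 activity through reduced stem cell loss.
2. Enlargement will support independence from apoptosis only if RNAi plus DIAP1 exceeds the reference. Comparable enlargement will be recorded as inconclusive.
3. Form factor (4π × area/perimeter²) will be plotted against area, with a Spearman correlation per genotype. Aspect ratio will help distinguish elongation from lobing.
4. If areas differ and predict shape, we will select a common area interval, verify similar sizes within it, and tabulate cell numbers.
5. Within that interval, Mann–Whitney tests on gut medians will compare RNAi plus DIAP1 against the reference (persistence) and RNAi alone (rescue).
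6. Alternative intervals and unadjusted results will also be reported.

Lobing that exceeds the reference and is undiminished by DIAP1 will count against apoptosis as the main cause, without excluding other modes of death.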